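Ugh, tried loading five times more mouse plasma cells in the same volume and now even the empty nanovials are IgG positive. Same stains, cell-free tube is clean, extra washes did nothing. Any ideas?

That sounds like cross-talk: with five times more secretors, IgG builds up during loading, even on ice, and is captured by empty vials. Washing won't remove it once bound.

Wash and chill the cells, then add unconjugated anti-mouse IgG before they meet the vials to intercept stray IgG. Start around 25 µg/mL and titrate against an unblocked sample, since your cells may need a different dose. Load cold if they still bind well, then strain and rinse out unbound cells and blocker before warming, when it would compete for the real signal. Let them secrete dilute and undisturbed for about 30 minutes, as longer can saturate the vials.

If it persists, go back to the original cell density, or scale up both vials and volume fivefold. To find when it happens, stain an aliquot straight after loading. Bright empties then implicate carryover or secretion during loading, while a later rise implicates the incubation.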